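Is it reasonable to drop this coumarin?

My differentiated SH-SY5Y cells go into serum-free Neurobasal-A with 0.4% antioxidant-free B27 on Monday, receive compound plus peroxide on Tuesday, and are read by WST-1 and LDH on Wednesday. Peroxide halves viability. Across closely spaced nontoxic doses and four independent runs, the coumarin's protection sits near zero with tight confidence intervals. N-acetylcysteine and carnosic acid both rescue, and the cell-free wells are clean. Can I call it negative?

Yes, you can. A negative deserves a retest in another medium when it comes only from DMEM with 1% serum, which can hide some compounds' protection while N-acetylcysteine carries on working. Your cells have already spent a day in Neurobasal-A with antioxidant-free B27 when you dose them, so that concern does not apply. Rescue by carnosic acid also shows that a medium-sensitive protectant is detectable on your plates.

Drop the coumarin from this screen. Report its dose range and intervals, stating that you detected no protection against peroxide in these cells, in this medium, at this injury level.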